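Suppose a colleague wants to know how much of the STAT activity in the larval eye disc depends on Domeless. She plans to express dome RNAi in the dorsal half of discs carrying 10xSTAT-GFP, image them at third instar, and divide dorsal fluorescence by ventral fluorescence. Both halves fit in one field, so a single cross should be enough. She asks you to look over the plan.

The ventral half needs checking before it serves as a baseline. In wing discs, JAK/STAT restrains its own ligand, Unpaired, so anterior knockdown raises signalling in untargeted tissue and exaggerates the apparent loss. Whether eye discs do this is not established. She should raise driver-only larvae in parallel, image them at the same stage and settings, and divide each half by the matching control half. If her ventral tissue is brighter than control, she should reject it as a baseline and try truncated Dome (UAS-domeΔCYT) first. If it matches, she can use it for that driver and stage.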